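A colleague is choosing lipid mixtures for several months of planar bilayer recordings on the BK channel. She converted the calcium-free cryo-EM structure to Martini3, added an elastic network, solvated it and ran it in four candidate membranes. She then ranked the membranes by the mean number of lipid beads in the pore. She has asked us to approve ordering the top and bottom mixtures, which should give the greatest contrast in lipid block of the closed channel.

The ranking cannot yet justify the order. Calcium-free BK usually dewets atomistically, but this model can stay wet. Drying can sharply increase lipid entry and erase differences between membranes. She should count pore water, then run each mixture both wet and dry, with weak backbone restraints throughout. For dry runs, she should remove cavity water and repel only water with V = ½k(R − r)² at distances r below R = 1.1 nm from the cavity centre, tuning k until the cavity stays dry. Evidence for this is limited, so she should rank each condition separately and see whether her contrast survives.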